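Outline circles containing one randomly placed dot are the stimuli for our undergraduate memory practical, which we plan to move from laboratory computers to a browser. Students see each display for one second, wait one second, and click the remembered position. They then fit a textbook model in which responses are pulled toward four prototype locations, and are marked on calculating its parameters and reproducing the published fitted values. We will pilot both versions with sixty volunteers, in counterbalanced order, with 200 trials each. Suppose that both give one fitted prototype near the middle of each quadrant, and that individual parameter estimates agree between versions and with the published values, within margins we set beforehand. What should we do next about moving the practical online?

Screen size is the most obvious thing that changes in a browser, since students will see circles of different physical sizes from different distances. The model, however, describes positions relative to the circle, and uniform scaling leaves angles and proportional distances unchanged. A smaller circle or an awkward trackpad could add response noise, and poorer precision could alter the pull toward the prototypes. Any important effect of that kind would appear in the individual parameter estimates, which are supposed here to agree within margins fixed beforehand.

Timing is also less tightly controlled online. At sixty frames per second, an error of one or two frames amounts to about 17 to 33 milliseconds, or roughly three percent of a one-second display or delay at most. Memory for a single dot changes little over such an interval. Practice and fatigue could be larger influences, but counterbalancing distributes them across both versions. With 200 trials giving about fifty observations per quadrant, and sixty volunteers serving as their own controls, the comparison is also reasonably precise.

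A deeper question is whether four prototypes really describe spatial memory. A model that assumes four will return four, and symmetry could place them near the quadrant centres even if the true pattern of errors had finer structure. Agreement between versions therefore cannot establish the theory. That would matter for a research claim about how locations are represented, but students are marked on calculating parameters and reproducing published values. Any simplification in the model applies equally to the existing laboratory exercise, and the pilot directly tests whether the browser yields the numbers that the assessment requires.

None of these concerns is likely to affect the practical. Given the stated results, the browser version supports the same calculations and the same expected answers as the laboratory version, and confidence in it for this teaching purpose can be high. The next step is to move the practical online as planned.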